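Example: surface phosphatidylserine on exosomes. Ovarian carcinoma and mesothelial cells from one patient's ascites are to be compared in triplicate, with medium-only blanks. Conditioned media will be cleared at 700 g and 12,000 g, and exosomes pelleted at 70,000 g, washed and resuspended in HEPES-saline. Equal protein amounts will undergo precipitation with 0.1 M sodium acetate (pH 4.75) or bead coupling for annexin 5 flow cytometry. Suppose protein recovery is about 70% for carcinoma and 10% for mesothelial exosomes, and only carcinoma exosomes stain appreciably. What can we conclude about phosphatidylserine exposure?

My first concern is what acetate actually selects for. At pH 4.75, vesicles aggregate as their surface charge is neutralised, and proteins contribute to that charge alongside phosphatidylserine (PS). Different protein coats could therefore affect recovery, as could soluble protein contaminating the mesothelial pellet. That could account for a sizeable part of the gap between 70% and 10%, so I wouldn't trust precipitation alone. But annexin 5 recognises exposed anionic phospholipid through calcium-dependent binding, without acid precipitation, and it points the same way. Protein-driven precipitation would leave that staining unexplained.

Could the mesothelial beads simply carry fewer vesicles? Equal protein doesn't guarantee equal membrane, but turning clear staining into background would probably require a severalfold shortfall. Both preparations were pelleted and washed identically, and the blanks check for material contributed by the medium, so I consider this the less likely explanation. CD63 staining of the beads would confirm loading. I also doubt that handling created the contrast, since both samples receive the same treatment and the 12,000 g spin removes most large apoptotic debris.

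I would conclude that this patient's carcinoma exosomes expose substantially more PS than the matched mesothelial exosomes, which show little or none at this assay's sensitivity. Annexin staining is the main evidence, and precipitation is consistent with it. I wouldn't read the recoveries as percentages of PS-positive vesicles or as a sevenfold difference in PS, and the mesothelial exosomes may still contain PS in their inner leaflet.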